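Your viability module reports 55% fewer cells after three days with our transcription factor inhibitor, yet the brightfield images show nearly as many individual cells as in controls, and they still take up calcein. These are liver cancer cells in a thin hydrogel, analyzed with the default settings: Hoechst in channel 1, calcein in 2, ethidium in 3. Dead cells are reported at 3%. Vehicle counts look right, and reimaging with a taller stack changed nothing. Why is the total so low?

My best bet is that treated cells have lost their nuclear signal. The total normally comes from Hoechst segmentation, and some inhibitors leave nuclei shrunken, fragmented or undetectable in cells that still load calcein and exclude ethidium. Those cells count as neither live nor dead.

The DNA may still be there. Liver cancer cells can pump out Hoechst through ABCG2, which your inhibitor could be upregulating. Nuclei may also be larger or more irregular than the defaults allow. Merged nuclei are less likely, since you see individual cells.

Overlay the nuclear mask on the raw Hoechst and calcein images and inspect about twenty missed cells beside controls at identical display settings. If nuclei are faint, lower the threshold or use adaptive thresholding. If they are bright but rejected, widen the size and shape limits.

Neither fix recovers a cell with no signal, so take your total from calcein-positive plus ethidium-positive bodies, without nuclear seeds, scoring double positives once as dead. Report the fractions with intact, fragmented and undetectable nuclei. The last should be near zero in vehicle. Rerun all wells with the same settings and check a few fields by hand.

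If nuclei are barely visible, try Hoechst 33342 at 5 to 10 µg/mL for 45 to 60 minutes. Recovery with 1 µM Ko143 in a spare well would implicate ABCG2. To distinguish failed staining from nuclear loss, fix, permeabilize and stain with DAPI or for lamin after live imaging. If DAPI shows one nucleus per cell, you can count that way too.

Hold off on reporting either the 55% reduction or the 3% death, because both depend on that total. Calcein uptake also doesn't show that these cells can still divide.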